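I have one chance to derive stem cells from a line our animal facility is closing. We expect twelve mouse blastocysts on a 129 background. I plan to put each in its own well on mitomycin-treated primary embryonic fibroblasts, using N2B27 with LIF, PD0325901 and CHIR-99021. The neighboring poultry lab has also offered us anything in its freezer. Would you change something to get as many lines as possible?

The share of embryos that yield colonies depends on how well the feeder suits the species and medium. Chicken blastoderm in FGF2 with WNT inhibitors largely differentiates on primary mouse fibroblasts, which is why STO feeders are preferred there. You have mouse blastocysts in 2i with LIF, for which primary fibroblasts work well. Go ahead with your own supplies.

Lay down the feeders on gelatin a day early. Remove each zona with acid Tyrode's solution, rinse, and plate the embryos singly with LIF, 1 µM PD0325901 and 3 µM CHIR-99021. Leave them undisturbed for about two days to attach, then refresh the medium every other day. At roughly five to seven days, pick the outgrowths, dissociate them, and replate on fresh feeders.

Expand the wells containing domed colonies and bank early vials. Check OCT4 and NANOG, genotype, chromosome count and mycoplasma status. Record your yield as established lines divided by blastocysts plated. Healthy embryos of this background should give you several lines.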